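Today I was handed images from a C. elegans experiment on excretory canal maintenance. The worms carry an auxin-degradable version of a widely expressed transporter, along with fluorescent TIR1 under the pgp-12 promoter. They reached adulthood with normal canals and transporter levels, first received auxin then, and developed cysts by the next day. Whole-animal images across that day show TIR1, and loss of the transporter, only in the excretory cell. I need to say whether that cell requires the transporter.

Does the promoter complicate this? It would for a defect scored at hatching, since pgp-12 is also active in other embryonic tissues. But these worms were normal until they received auxin as adults, and the images verify the driver for the whole treatment. Embryonic expression cannot explain the cysts, so I have no reason to change drivers.

I will score the images blind and make the usual comparisons with untreated siblings and auxin-treated worms lacking TIR1. If cysts depend on both auxin and TIR1, I will report that the adult excretory cell needs the transporter.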